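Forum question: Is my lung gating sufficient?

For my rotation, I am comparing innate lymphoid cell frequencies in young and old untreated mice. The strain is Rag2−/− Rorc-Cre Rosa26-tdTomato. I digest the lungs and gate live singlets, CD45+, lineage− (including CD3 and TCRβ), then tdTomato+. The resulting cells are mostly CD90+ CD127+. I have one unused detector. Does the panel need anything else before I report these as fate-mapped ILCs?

Best answer: Your panel is sufficient, and you can leave that detector empty.

An extra marker matters when the reporter strain has T cells. In that situation, labelled αβ T cells with reduced surface CD3 and TCRβ slip into the ILC gate and can outnumber the cells of interest. Excluding CD5-positive events in a separate channel deals with them. Your mice lack Rag2, so they make no mature T cells at either age, and that source of error is absent.

Go ahead with your present gates. Set the tomato threshold using reporter-negative lung, and watch for autofluorescent macrophages, particularly in the older animals. Process both ages together under the same digestion conditions. For each mouse, divide the final gate's events by live CD45-positive singlets and multiply by 100, with no further adjustment. Counting beads will help if you also want absolute numbers.

"Fate-mapped ILCs" is the right label. It includes cells that have since switched RORγt off, so you would need to stain for that protein to count current ILC3s.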